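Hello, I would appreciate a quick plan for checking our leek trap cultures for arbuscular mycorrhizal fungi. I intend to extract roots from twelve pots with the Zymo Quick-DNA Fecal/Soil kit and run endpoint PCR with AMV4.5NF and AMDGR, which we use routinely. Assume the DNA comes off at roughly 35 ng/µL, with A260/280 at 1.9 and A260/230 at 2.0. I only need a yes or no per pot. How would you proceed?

With those numbers, I would run your routine PCR directly. The time to pause is when poor ratios tempt you to throw DNA away. For example, this kit's extracts from mature, colonised Garnica coffee roots amplify at ratios of roughly 1.1 and 0.3, which is why low-reading samples merit testing at several dilutions, with and without added target. Your 1.9 and 2.0 give no reason to consider rejecting anything. Use your normal template amount, add a positive control and a water blank, and score the twelve pots for a band near 300 bp.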